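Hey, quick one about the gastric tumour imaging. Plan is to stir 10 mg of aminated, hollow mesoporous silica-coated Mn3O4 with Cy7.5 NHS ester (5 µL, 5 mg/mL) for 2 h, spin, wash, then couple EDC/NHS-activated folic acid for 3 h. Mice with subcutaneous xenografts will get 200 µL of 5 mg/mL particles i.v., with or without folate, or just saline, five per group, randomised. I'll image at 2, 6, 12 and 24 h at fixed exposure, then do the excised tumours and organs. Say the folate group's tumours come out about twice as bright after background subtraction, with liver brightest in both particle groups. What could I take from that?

Brightness depends on both the amount of dye present and how well it emits, so the first question is what attachment does to Cy7.5. The NHS ester reacts through a linker and leaves the chromophore intact. The 25 µg added is roughly 30 nmol on 10 mg of porous particles, a sparse loading that limits self-quenching and leaves plenty of amines for folate. Any change in emission caused by attachment is shared by both preparations and should largely cancel.

The core is not wholly inert either. Manganese oxide can quench or oxidise nearby dye, and it dissolves in acidic, reducing compartments, so internalised particles could brighten. To explain the result alone, this would have to double the average emission per particle in one group's tumours. That is unlikely when most dye sits on silica, away from the oxide, and both groups have the same core. The extra three hours of coupling and washing would more plausibly remove a little dye from the folate particles. Reading the two injection stocks side by side would show any starting mismatch.

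Folate also does more than bind its receptor. It replaces positively charged amines with a ligand bearing a carboxylate, which can alter protein adsorption, aggregation and circulation time. Those effects can be large enough to contribute to a twofold difference. They bear on why more particles arrive, but the improved delivery would still be real.

The reasonable reading is that folate modification increases tumour accumulation, by about twofold in fluorescence terms, especially if the excised tumours agree. This is consistent with folate-receptor targeting, although claiming that mechanism would take a free-folate competition group or a receptor-negative tumour. The bright liver is the expected clearance of particles by resident macrophages and does not undermine the tumour comparison. It means that delivery has improved while substantial off-target uptake remains.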